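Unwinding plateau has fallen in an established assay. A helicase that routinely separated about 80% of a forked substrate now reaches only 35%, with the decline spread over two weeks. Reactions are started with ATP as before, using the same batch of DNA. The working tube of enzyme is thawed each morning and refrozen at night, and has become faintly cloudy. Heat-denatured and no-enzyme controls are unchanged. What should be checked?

The enzyme has most likely been damaged by repeated freezing and thawing. Cloudiness suggests aggregation, and a steady loss of active protein fits the gradual decline. The unchanged controls argue against a problem with the DNA or detection.

The quickest check is to run an untouched aliquot beside the working tube at the same nominal concentration, each with both the current ATP and a fresh stock. If the new aliquot restores about 80% unwinding, discard the working tube. If no untouched aliquot exists, spin the cloudy material at about 16,000 g for 10 minutes at 4 °C and compare the supernatant with an unspun sample by SDS-PAGE. Loss from the supernatant confirms precipitation, while new smaller bands indicate proteolysis. The cleared enzyme may serve for pilot work, but soluble protein is not necessarily active.

If fresh ATP restores activity instead, the old stock has probably hydrolysed. Replace it with a solution adjusted to pH 7, checked by absorbance at 259 nm and frozen in small portions. If neither change helps, remake the reaction buffer with fresh DTT, which oxidises during storage, and check the magnesium concentration and incubation temperature. Continued failure with fresh reagents points to deterioration of the whole enzyme batch and calls for a new preparation.

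To prevent a recurrence, snap-freeze single-use aliquots of 5 to 10 µL in storage buffer containing 10 to 20% glycerol and keep them at −80 °C. Store the protein concentrated and dilute it just before use in low-binding tubes, with about 0.1 mg/mL BSA to limit adsorption. For daily use, a stock in 50% glycerol at −20 °C avoids freezing altogether, provided the enzyme tolerates it.

Quantitative comparisons from the past two weeks should be repeated, since activity was changing between experiments. Including one standard reaction each day will reveal any future drift early.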